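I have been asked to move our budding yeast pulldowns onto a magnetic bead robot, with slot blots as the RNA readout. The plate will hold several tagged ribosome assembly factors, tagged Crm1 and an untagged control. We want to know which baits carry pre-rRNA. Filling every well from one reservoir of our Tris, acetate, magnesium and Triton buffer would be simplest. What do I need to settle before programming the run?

That buffer suits ordinary assembly factors, but Crm1 can emerge from it without detectable pre-ribosomes. I'll first check its eluate for bait by Western and for its known cargoes, 20S and 27S, by Northern. Bait alone would make blank slots meaningless.

Crm1 recovers both, without added Ran, in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM orthovanadate, protease inhibitors and 0.2% NP-40 Alternative. If they're missing, I'll try that mixture and give it a reservoir once both exceed untagged background.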